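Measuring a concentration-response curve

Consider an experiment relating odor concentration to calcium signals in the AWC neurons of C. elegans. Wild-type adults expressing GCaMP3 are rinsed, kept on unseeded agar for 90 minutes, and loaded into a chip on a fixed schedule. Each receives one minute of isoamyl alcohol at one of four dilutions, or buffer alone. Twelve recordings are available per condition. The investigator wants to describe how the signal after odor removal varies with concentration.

Analyze these recordings in the standard way, expecting a calcium rise when an effective concentration is withdrawn. A different expectation would apply to adults imaged directly from food, in which the response to a one-minute pulse can be essentially absent. These animals all spent 90 minutes without bacteria, so they have already had a period of food deprivation, and it is equal across concentrations.

For each animal, average the fluorescence over a fixed baseline window to obtain F₀, and compute ΔF/F₀ = (F − F₀)/F₀. Find the peak within a fixed window after removal. Plot the individual peaks and their mean against the logarithm of concentration. Process the buffer recordings identically, because noise and spontaneous transients give positive peaks without any odor. Responses above that reference can be read as odor-evoked, and differences among dilutions as effects of concentration.

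Evidence on the feeding effect is mixed across laboratories, and no universal waiting time is established. Check the preparation by confirming that odor removal gives larger peaks than the buffer switches.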